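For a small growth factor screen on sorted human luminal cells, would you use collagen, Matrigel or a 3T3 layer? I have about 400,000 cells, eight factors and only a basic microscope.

I'd use the 3T3 layer, as a colony assay. Sorted luminal cells clone well on feeders, it needs few cells, and stained colonies are easy to count with a basic microscope. I'm assuming you want to know which factors promote progenitor growth.

1. Plate irradiated or mitomycin C-treated 3T3 cells at about 5,000 to 10,000 per square centimeter in six-well plates, ideally collagen-coated.
2. Seed about 1,000 cells per well for sorted progenitors, or 3,000 to 5,000 for total luminal cells. Aim for 30 to 80 colonies, and pilot the density if you can.
3. Let them attach overnight in your usual medium with 5% serum, then switch to serum-free medium with insulin, hydrocortisone and low EGF, around 0.5 to 1 ng/mL. Rich medium can hide hits. Omit EGF if you're testing related ligands.
4. Test each factor at two doses in triplicate, typically 10 and 100 ng/mL, though TGF-beta needs about a hundredfold less. Include vehicle and 10 ng/mL EGF controls. That makes 54 wells and uses 54,000 to 270,000 cells.
5. Refresh factors every two to three days, and stop at 7 to 10 days, before colonies merge. Fix in methanol and acetone, stain with Giemsa or crystal violet, and count blind.

Score size as well as number, since many factors change growth without recruiting more colonies. A flatbed scan and ImageJ are enough, and a feeder-only well shows you the background staining.

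The catch is that feeders supply their own factors and may respond to yours, so retest hits on collagen-coated plastic without them. That is also the better primary format if you need direct effects, although cloning efficiency will be lower. Choose growth factor reduced Matrigel if you care about acinus formation, differentiation or hormone responses, accepting higher cost and harder counting. Confirm your best two or three factors in another donor before building on them.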